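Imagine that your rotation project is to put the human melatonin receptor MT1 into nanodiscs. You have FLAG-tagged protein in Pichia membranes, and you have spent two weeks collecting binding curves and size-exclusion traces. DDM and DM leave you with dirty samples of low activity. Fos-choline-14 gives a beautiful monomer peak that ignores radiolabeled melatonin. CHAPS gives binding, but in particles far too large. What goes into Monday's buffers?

Both of those last two detergents go in, and the proportions decide whether you succeed. Your instinct will be to pour in the gentle one and use barely any of the harsh one. But with four or five times as much CHAPS as Fos-choline-14, you should expect oligomers again.

So write this down: Fos-choline-14 equals or exceeds CHAPS by weight at every stage. For extraction, that means 0.25% against 0.1%, for five minutes at room temperature. After ultracentrifugation, it means 0.1% against 0.1%, on both the anti-FLAG resin and the sizing column. Your background buffer is 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM D600, with one part cholesteryl hemisuccinate per ten parts detergent.

Someone will object that CHAPS needs about 0.5% to form micelles. It does, but Fos-choline-14 is providing those. CHAPS is only there to preserve binding.

This recipe rests on few tested mixtures, so inspect your monomer pool by electron microscopy and measure saturation binding. Even in a good preparation, only around a tenth may appear active.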